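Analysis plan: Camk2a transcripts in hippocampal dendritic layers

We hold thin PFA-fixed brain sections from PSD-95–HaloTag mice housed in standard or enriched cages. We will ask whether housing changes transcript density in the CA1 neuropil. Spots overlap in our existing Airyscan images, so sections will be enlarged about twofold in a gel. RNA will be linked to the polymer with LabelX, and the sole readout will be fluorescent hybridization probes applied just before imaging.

We will use ordinary proteinase K softening. Digestion is a concern when the measurement is a dye held in the gel only through a protein, such as a HaloTag ligand. For that purpose, lightly anchored brain in a high-acrylamide, low-acrylate gel can be doubled by three one-hour water washes without softening, although results vary between labs and need checking on one section. Here the RNA has its own attachment to the polymer, and the tag is not measured. Removing protein does not break that attachment, and it helps probe access and even swelling.

1. We will code the sections to conceal housing group and photograph anatomical landmarks.
2. We will anchor with LabelX, embed and digest according to the standard expansion FISH procedure, using RNase-free reagents and mixing both groups in each batch.
3. After washing out the protease, we will hybridize the probes, including negative controls with probes against an absent transcript.
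4. Gels will equilibrate in the procedure's salt-containing imaging buffer, which keeps the hybrids stable.
5. The first section will be examined for tears, distortion and nonspecific spots before the others proceed.
6. We will acquire stacks at fixed settings, subtract local background and detect spots with a threshold chosen from the negative controls.
7. Each gel's linear expansion factor, F, will be the landmark distance after swelling divided by the distance before. Density in original tissue units will be spot count × F³ / imaged volume.
8. Fields that are torn or folded will be excluded before the codes are opened. Remaining densities will be averaged within each mouse.

The primary result will be the difference between housing groups in mean density, with a 95% Welch confidence interval and the mouse as the experimental unit.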